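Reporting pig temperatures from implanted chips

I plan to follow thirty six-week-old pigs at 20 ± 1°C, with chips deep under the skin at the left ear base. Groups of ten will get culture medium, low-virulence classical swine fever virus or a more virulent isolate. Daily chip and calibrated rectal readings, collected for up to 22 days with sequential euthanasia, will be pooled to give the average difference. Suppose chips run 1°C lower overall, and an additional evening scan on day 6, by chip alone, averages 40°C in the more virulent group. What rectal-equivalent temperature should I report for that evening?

The conversion adds back the average chip deficit, so what matters is whether an offset pooled across all the pigs and days also applies to feverish pigs in the evening.

Tissue under the skin can cool relative to the core when vessels constrict during a rising fever, and it can warm when they dilate. These chips, however, lie deep at the ear base, in well-perfused tissue that follows core temperature much better than the ear flap does. The room is held within a degree of 20°C, so there is little evening cooling to widen the gap, and the daily rhythm in body temperature moves both sites in the same direction. The pooled readings also include febrile animals, so you aren't extrapolating from healthy pigs alone. Severe circulatory failure could enlarge the difference, but a chip mean of 40°C points to warm, well-perfused tissue.

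Any remaining shift in the offset is probably a few tenths of a degree, as a rough estimate, and averaging across the group reduces the scatter from individual chips. That limits the decimal places you can claim, but it leaves both the conversion and the finding of a clear fever intact.

Report a group mean of **about 41°C rectal-equivalent**, stating that it was estimated from a chip mean of 40°C plus the study's 1°C average offset.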